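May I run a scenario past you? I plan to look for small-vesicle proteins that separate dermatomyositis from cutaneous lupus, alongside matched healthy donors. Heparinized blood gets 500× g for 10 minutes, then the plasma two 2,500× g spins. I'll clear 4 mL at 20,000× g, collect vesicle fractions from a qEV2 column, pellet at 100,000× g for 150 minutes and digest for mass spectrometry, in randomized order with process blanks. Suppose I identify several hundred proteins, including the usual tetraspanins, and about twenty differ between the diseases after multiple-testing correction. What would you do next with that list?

If this list later failed despite clean blanks and convincing tetraspanins, where would I look? Those controls show that the reagents were clean and vesicles were present, but they don't tell me which particles carried the twenty proteins.

I'd first consider albumin and other soluble proteins. Size exclusion removes most of them, and pelleting removes more, since free albumin sediments poorly. Some will remain, especially if the 4 mL goes on at once, as a qEV2 is nominally loaded with 2 mL. But overwhelming carryover would tend to bury the tetraspanins and limit identifications, and it would still have to differ between diseases to create hits. I don't think it is the likely explanation.

Larger material is harder to exclude. Immune complexes, IgM and some lipoproteins can elute with vesicles, and the first two can partly pellet. They could differ with autoimmune disease or treatment, including intravenous immunoglobulin. That might account for individual hits, which could still be useful markers, but it would change what I called them.

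I'd also consider platelets, which can shed vesicles in heparinized blood before spinning. The two 2,500× g spins and the 20,000× g clearance should remove nearly all platelets and large fragments, though not small vesicles already released. To generate false differences, handling or platelet counts would have to track diagnosis. Nothing here suggests that, and a coordinated shift in PF4 and integrin αIIb would flag it.

I would treat the twenty as credible candidates and move to validation. I'd use the healthy donors to see which disease drives each difference, check the hits against treatment, processing delay and platelet markers, and prioritize large, consistent effects. Then I'd measure a fixed panel by targeted mass spectrometry or immunoassay in independent patients, including unfractionated plasma to see whether isolation adds anything. For the best few, I'd confirm vesicle association by density gradient or tetraspanin capture before calling them cargo.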